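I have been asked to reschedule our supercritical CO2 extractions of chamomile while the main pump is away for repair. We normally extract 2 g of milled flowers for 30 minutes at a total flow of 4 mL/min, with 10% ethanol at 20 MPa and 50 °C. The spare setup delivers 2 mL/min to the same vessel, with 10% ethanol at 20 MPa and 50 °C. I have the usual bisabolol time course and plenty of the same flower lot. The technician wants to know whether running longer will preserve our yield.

I will recommend running for 60 minutes, which passes the usual amount of solvent through the flowers.

I would distrust such simple scaling if we were cutting ethanol or changing temperature or pressure. A weaker fluid can level off at a lower yield, leaving extra time with little to recover. It can also keep extracting and nearly catch up. Reports go both ways, so a change like that needs its own measured curve and its own fitted plateau.

Here, though, both setups supply 10% ethanol at 20 MPa and 50 °C. The flowers meet the same fluid, so I have no reason to expect a different extractable amount. Only the delivery rate changes, and the ordinary calculation applies.

1. I calculate the present solvent-to-feed ratio as flow × time / plant mass. That is 4 × 30 / 2, or 60 mL/g.
2. I solve for the time that gives this ratio on the spare setup. That is 60 × 2 / 2, or 60 minutes.
3. I keep the load, grind, packing and collection procedure as they are, and confirm that both pumps state their flow on the same basis.
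4. I have the technician verify the delivered flow, run one batch, and compare bisabolol per gram with our normal range using the calibrated assay. If it falls short, we look first at ethanol delivery, leaks and trapping losses.
5. I book an hour of extraction per sample, plus the usual loading and venting time, until the main pump returns.

The hour may be slightly generous. If solvent supply limits extraction, matching the volume should match the yield. If diffusion out of the particles limits it, the longer contact helps, and we could finish sooner. Either way, 60 minutes is a sound setting to give the technician.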